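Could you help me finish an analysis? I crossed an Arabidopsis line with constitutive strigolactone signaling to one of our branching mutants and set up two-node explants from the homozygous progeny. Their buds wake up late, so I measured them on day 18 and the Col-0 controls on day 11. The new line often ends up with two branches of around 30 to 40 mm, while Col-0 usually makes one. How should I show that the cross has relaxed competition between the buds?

First establish that those branches grew simultaneously. In backgrounds like yours, the dominant branch can arrest and the inhibited bud then catches up. The final relative growth index (longer length/summed lengths) approaches 0.5, concealing strong competition.

Rerun both genotypes, measuring daily, and trace top against bottom length for every explant. Count the traces that run diagonally, those that hug an axis, and those that leave an axis sharply for the diagonal. For the last group, check whether the second bud started as the first slowed. Claim relaxed competition only if simultaneous, diagonal growth is more frequent than in Col-0.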